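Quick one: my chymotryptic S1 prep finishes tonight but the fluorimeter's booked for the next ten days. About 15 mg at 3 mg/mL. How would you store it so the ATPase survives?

Snap-freeze it tonight with sucrose and keep it at −80°C or in liquid nitrogen. S1 is fine on ice for a few days, but I wouldn't trust it for ten.

Make sure the chymotrypsin has been stopped with PMSF, and have the protein in something like 20 mM MOPS at pH 7, 50 mM KCl, 1 mM magnesium chloride and 1 to 2 mM fresh DTT. The DTT matters because oxidation of the reactive cysteines alters the ATPase. Add sucrose to about 10% by gently mixing in a quarter volume of cold 50% stock in the same buffer, leaving you at 2.4 mg/mL. Freeze 100 to 200 µL aliquots in liquid nitrogen.

On the day, thaw quickly in your hand, move to ice and spin at about 100,000 g for 15 minutes to remove aggregates. Remeasure the concentration and use it within two or three days without refreezing. Desalt first if you'll be labelling thiols or measuring anything sensitive to viscosity.

If you can, run a colorimetric or NADH absorbance ATPase assay tomorrow on an unfrozen sample and one thawed aliquot. That gives you a baseline and tells you it survived well before your booking.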